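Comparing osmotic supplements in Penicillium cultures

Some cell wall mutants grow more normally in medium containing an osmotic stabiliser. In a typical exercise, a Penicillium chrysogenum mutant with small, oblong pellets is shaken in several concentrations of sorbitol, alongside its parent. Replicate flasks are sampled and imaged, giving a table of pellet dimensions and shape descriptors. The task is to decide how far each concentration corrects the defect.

Judge correction from diameter, aspect ratio and pelleted percentage separately, and view the pellet surface before counting lower solidity against a treatment. Pelleted percentage is pellet area divided by total fungal area, multiplied by 100. For each quantity, plot flask means beside those of the parent in the same medium. The best concentration leaves the narrowest gaps, although ties and lingering defects should be reported.

The convenient alternative, morphology number, behaves approximately as (solidity/aspect ratio)^1.5. A recovering pellet may become less oblong while sprouting scattered tufts of healthy hyphae, which reduce its solidity. If both terms shrink by a tenth, the number registers no progress. Solidity alone would even suggest harm, and any combined distance containing it carries the same bias.

Microscopy distinguishes such tufts from broken edges or poor segmentation. Admit solidity to the comparison only when it visibly follows recovery. Tufted regrowth is an explanation drawn from narrow evidence in Aspergillus niger, so look for it directly in Penicillium, and check the order against hyphal length and length per branch on agar.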